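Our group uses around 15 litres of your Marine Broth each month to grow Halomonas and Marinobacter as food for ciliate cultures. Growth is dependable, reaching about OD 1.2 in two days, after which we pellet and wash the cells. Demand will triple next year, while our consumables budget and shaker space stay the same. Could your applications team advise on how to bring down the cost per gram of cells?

Your best bet is to grow three times as many cells per litre by adding a cheap carbon source. Marine Broth is mostly salts, with only about 6 g/L of peptone and yeast extract, so carbon probably runs out first.

Try adding 5 g/L sodium lactate, 2 g/L yeast extract, 1 g/L ammonium chloride and 0.1 g/L dipotassium phosphate from separate sterile stocks. Acetate is a cheaper alternative to lactate. Glucose suits most Halomonas, but many Marinobacter cannot use it. Compare half, full and double supplement levels against plain broth, judging by pellet weight per unit cost.

Use baffled flasks about one fifth full, as denser cultures need more oxygen. If growth stalls, check the pH, since lactate and acetate push it up, and buffer if it passes 8.5. If an emptier flask grows better, oxygen is the limit, and a carboy sparged with filtered air adds capacity without shaker space.

For further savings, replace the broth base with aquarium sea salts at 30 g/L plus 5 g/L bulk peptone and 1 g/L yeast extract, keeping Marine Broth for starters.

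Before switching, compare ciliate growth over three transfers at equal food biomass, because surplus carbon can become storage polymer and change food quality. Resuspend the washed cells to your usual OD so that you don't overfeed.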